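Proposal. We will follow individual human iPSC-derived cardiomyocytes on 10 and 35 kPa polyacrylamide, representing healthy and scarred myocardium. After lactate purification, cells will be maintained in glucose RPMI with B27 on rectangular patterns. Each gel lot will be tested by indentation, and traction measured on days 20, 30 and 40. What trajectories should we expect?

Review. Gels often miss their nominal stiffness, but your indentation tests cover that.

My concern is the long reliance on a routine culture condition. Early vigour can conceal poor endurance, especially under load. In glucose, you may see large, strong cells at day 20, followed by weakening and death that are worst on 35 kPa. You would probably blame scar-like stiffness for a decline that partly reflects feeding.

I recommend dropping the return to glucose. The purification medium (glucose-free RPMI 1640, glutamine, B27 with insulin, 4 mM sodium DL-lactate), renewed every two days, can carry cells from replating to day 40. They may start weaker, then gain modestly on 10 kPa and level off on 35 kPa. Other groups' experience is mixed, so include a glucose arm at both stiffnesses, and compare retention and force through day 40 before attributing any decline to stiffness.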